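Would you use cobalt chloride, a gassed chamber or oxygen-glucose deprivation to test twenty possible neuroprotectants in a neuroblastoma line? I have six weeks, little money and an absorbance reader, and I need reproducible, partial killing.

I'd use cobalt chloride for the screen, then confirm the best hits with oxygen-glucose deprivation. Cobalt is cheap and easily titrated to partial killing, although it can favour chelators and antioxidants that won't protect against real hypoxia.

1. Spend two weeks establishing the injury. Seed about 10,000 to 20,000 cells per well in 96-well plates, and next day try 100 to 800 µM freshly prepared cobalt for 24 hours. Choose a dose giving 40 to 60% viability on three separate days, then fix density and serum lot.
2. Screen in weeks three and four at 1 and 10 µM, adding compounds an hour before cobalt. Run triplicates on three days, with DMSO matched at 0.1%. Include vehicle, cobalt-only and compound-only wells, try 1 to 2 mM N-acetylcysteine as a positive control, and fill edge wells with PBS.
3. Read MTT at 570 nm, with cell-free compound blanks because some antioxidants reduce it directly.
4. Use the last fortnight to test three or four hits by LDH release in a borrowed chamber. Pilot 2 to 8 hours in deoxygenated, glucose-free medium, followed by 24 hours of recovery.

Start with oxygen-glucose deprivation if ischaemia is your question and a neighbour already has it working. A chamber alone suits chronic hypoxia studies, but with glucose present it can take two or three days to kill enough cells. Removing serum there can weaken the injury, probably by lowering ATP demand. This varies with cell type, so pilot with and without serum if you go that way.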